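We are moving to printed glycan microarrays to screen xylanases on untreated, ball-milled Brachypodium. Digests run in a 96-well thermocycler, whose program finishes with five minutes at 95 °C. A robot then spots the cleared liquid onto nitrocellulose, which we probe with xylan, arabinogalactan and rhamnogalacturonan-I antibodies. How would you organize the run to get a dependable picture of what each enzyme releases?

Delete the 95 °C step and move the plate onto ice for five minutes. That much heat can take a large share of soluble arabinogalactan and rhamnogalacturonan-I signal out of an untreated grass digest, probably by precipitating the proteins that carry them. The loss precedes printing, so an array is as vulnerable as an ELISA, and controls run through the same program will disguise it.

Next, spin at 4,000 × g for 15 minutes at 4 °C in suitably rated plates. Put the cold liquid through low-binding 0.2 µm filters, snap-freeze it and store it at −80 °C. Thaw on ice and print matching dilutions.

Include enzyme-only spots and two replicated sets of no-enzyme extracts, one heated and one kept cold. The size of the loss is poorly established, so let that pair decide, antibody by antibody, whether heat is tolerable.

Finally, your xylanases survive chilling. Print a cleared control spiked with soluble xylan, with and without enzyme added at the last moment. If the enzyme weakens those spots, take xylan readings from a heated aliquot, while keeping unheated material for pectins and arabinogalactans.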